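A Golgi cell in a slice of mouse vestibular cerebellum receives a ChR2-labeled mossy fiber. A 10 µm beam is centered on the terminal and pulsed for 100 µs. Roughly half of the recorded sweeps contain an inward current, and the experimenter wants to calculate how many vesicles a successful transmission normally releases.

Release from an illuminated terminal can depend on pulse energy E. Write mean success amplitude as A(E) = q × n(E), where q is miniature amplitude and n counts vesicles per success. Near threshold, events can be late and jittery, with n near one and A around 40% of normal. Thus A/q gives the normal count only after n saturates. Raise each terminal's energy until amplitude and failures plateau and timing sharpens, then divide, keeping the spot small to exclude other fibers. Evidence is mixed, so check whether your A actually rises.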